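DNA fingerprinting is meant to tell a food plant which Listeria innocua strains keep coming back. Each isolate's DNA is cut with two enzymes, but certain clones give no pattern with one, possibly because methylation blocks it. Insisting on both patterns erases those clones, long-term residents included.

Biophysicists timing rotary motors face a similar choice when they track attached beads. Accepting only neat circles throws away many true rotors whose paths look like blobs, and can lower the estimated speed while the kinetic fit looks fine. In both jobs, a standard of tidiness removes a particular kind of real case.

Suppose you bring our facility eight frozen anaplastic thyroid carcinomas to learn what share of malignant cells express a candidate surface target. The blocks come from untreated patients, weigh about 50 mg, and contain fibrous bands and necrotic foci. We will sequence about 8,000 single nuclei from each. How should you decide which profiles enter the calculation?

The customary mark of a tidy nucleus is a mitochondrial fraction below 5%. That is your second enzyme pattern, or your neat circle, and nuclei from dying regions are liable to lack it. Your percentage would then describe mainly the well-preserved tumor, and could be too high or too low, depending on where the target is expressed.

In this cancer, mitochondria-rich profiles can reflect death within the tissue, make up most of a sample, and hold much of its malignant population. Unlike a bead's directional motion, however, which can be verified from its own track, the origin of this signal is best established outside the sequencing run.

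We therefore ask you to reserve adjacent sections and prefer blocks with RNA integrity of 7 or more. After ambient correction, doublet removal and floors of about 500 UMIs and 300 genes, use a provisional mitochondrial ceiling of 50%. Subcluster the high group, identify malignant nuclei by markers and inferred copy number, and stain the sections for cleaved caspase-3. Drop low-complexity clusters with no lineage, and report the target-positive share with and without the supported mitochondria-rich nuclei.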